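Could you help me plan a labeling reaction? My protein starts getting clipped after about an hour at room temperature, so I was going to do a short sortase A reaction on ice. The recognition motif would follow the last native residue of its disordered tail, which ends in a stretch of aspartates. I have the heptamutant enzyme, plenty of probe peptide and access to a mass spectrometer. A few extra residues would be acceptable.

Build a ten-residue glycine-serine spacer between the aspartates and the motif. Direct attachment looks reasonable on a disordered tail, but adjacent acidic residues can drag the reaction out well beyond your protein's lifetime, and ice would slow it further. A lone glycine also helps, though it still needs hours. The longer spacer gives you a realistic chance of finishing in about half an hour.

Include the standard glycine following the motif. As a starting recipe, use 50 µM protein, 10 µM enzyme and 10 mM triglycine at pH 6.8 with 50 mM NaCl, at room temperature. In a second tube, replace triglycine with your probe at its intended concentration. That tube determines your schedule, because the timing has little support beyond a narrow set of conditions.

Sample every 30 minutes for four hours, adding a couple of earlier points given the clipping. Express the deconvoluted product area as a fraction of product, substrate and hydrolyzed protein together, adducts included, and watch for fragments. Purify as soon as product plateaus, then assay it against unmodified protein.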